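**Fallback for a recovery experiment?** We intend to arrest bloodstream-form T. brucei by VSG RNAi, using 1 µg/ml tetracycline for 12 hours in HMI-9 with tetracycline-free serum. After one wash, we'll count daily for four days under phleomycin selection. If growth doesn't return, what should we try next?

**Best answer:** Look at how far your dose overshoots the one that does the job. The bigger that margin, the more thoroughly any signal must be removed before its effect can fade.

Yours is about 500-fold, so enough tetracycline might accompany the pellet to maintain RNAi. This explanation is unproven, but you could be calling a reversible arrest terminal.

Try doxycycline next, beginning at 300 pg/ml. Though it is the stronger inducer, that amount both stops growth and lets it resume after washing. Simply lowering tetracycline to about 2 ng/ml also arrests, but reportedly less reproducibly. Test roughly threefold steps from 0.03 to 3 ng/ml doxycycline, and pick the lowest that consistently equals your full induction. Repeat the 12-hour pulse, wash in 20 ml, and follow counts and VSG mRNA for at least three days, allowing about a day's lag. Reinduce any regrowth with 1 µg/ml tetracycline, which should arrest it again.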